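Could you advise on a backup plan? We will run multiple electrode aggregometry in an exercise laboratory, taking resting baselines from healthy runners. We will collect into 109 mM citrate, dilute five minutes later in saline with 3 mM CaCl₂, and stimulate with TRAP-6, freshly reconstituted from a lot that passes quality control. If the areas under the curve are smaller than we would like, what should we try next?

Most people would blame stale agonist, but yours will be fresh and checked. I would look at the pairing of a standard recipe with an unusually quick schedule. Alternatives often need different timing to perform well, so the winner on one timetable can lose on another.

Cell fusion assays offer an example. A shortened receptor, repaired by a soluble peptide, looks poor on the schedule that suits the intact receptor, probably because it engages slowly, and it does much better after a long preincubation with the peptide.

Your alternatives are diluents, and your timetable is the wait after the draw. Calcium earns its reputation in rested blood. Used this early, it would understate your runners' responses and might send you chasing a platelet problem.

Specifically, the TRAP response with calcium is about 30% lower at five minutes than at 30, whereas with plain saline it is already complete. Saline therefore appears to win in fresh blood, although that ranking is indirect and nobody knows the reason.

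Try 154 mM NaCl without calcium next. Divide blood from several runners between the two diluents at five minutes, and again at 30. Saline should lead at first and calcium later. If you can afford to wait, keep the calcium and test at 30–120 minutes. Avoid splitting the difference at fifteen, because the crossover time is unknown.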